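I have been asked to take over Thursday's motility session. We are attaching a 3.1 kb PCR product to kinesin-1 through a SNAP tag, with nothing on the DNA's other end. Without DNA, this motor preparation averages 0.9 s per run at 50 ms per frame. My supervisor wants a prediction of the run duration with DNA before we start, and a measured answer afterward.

A run on camera ends when the motor escapes the microtubule, which need not be the first time it lets go. This DNA will slow its diffusion about tenfold, so it has longer to rebind, and a submillisecond gap will never show in my frames. Negligible drag therefore does not justify predicting 0.9 s. I will predict about 1.35 s, half again as long, although that factor is only loosely established.

I need movies, illumination and microtubules that capture the tail even if the mean reaches 1.8 s. I will give the DNA its own color and compare colocalized runs with DNA-free ones, since pooling would dilute the difference.

Then I will fit both with one minimum duration and bootstrap the ratio. Assuming brief gaps and the same intrinsic detachment rate, p = 1 − τ_bare/τ_cargo gives the fraction of escapes turned into hidden rebindings. An exponential histogram cannot rule these out.

Velocity should be unchanged, and DNA alone should not stick. If rebinding is the cause, extra salt should shrink the ratio.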